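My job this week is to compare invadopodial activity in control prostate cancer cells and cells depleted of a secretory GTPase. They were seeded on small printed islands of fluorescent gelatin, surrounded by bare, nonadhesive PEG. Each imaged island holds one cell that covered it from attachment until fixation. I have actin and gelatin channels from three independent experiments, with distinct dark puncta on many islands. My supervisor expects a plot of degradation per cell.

Each island is completely covered by its cell, and there is no gelatin around it. That settles how I should score these images.

On a continuous coating, a secretory perturbation would make me wary. Protease released on vesicles can attack exposed gelatin, and that damage may change far more than the damage beneath cells. I would then count outside spots separately, divide by cell-free area, and track movement on the same surface. Here there is no exposed substrate to attack, and the confined cells cannot have left trails. The usual per-cell scoring fits the question.

I'll code the files, outline cells from actin, and count the puncta under each one, using overlap with actin dots to support calling them invadopodia. If puncta merge, I'll measure degraded area instead. For each experiment, I'll calculate the percentage of cells that degrade and the number of puncta per degrading cell. Then I'll plot control against depleted cells, with the three experiments as replicates, and describe the result as degradation beneath cells.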